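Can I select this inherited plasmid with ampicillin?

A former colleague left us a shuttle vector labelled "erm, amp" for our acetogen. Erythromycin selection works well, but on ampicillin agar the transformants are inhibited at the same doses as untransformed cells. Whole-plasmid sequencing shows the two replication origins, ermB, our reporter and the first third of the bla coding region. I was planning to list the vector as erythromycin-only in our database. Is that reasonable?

Best answer: Yes, relabel it. With an intact β-lactamase gene, I'd hold off until you had tried closely spaced carbenicillin doses and broth, because a functional enzyme can fail to protect on ampicillin agar and still be useful elsewhere. Your plasmid, though, contains only a third of bla. That fragment cannot make an active enzyme, so changing the drug or medium has no resistance to reveal. Keep selecting with erythromycin, and note the truncation in the database so that nobody takes this as a verdict on full-length bla in your organism.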